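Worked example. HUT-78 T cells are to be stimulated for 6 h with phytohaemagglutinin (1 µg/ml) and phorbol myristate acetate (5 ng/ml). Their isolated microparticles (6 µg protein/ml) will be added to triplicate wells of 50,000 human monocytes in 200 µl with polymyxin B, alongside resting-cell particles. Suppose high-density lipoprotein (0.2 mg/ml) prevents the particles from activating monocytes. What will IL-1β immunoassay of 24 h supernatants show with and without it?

Particles from stimulated T cells activate monocytes to make and release IL-1β, while polymyxin B suppresses any contribution from endotoxin. Could the particles themselves supply the measured cytokine? They would need to carry a substantial amount, but T cells are poor producers of IL-1β, and each well receives only 1.2 µg of total particle protein. Any trace would also enter the wells with and without lipoprotein equally, so it could not create the difference between them.

Without high-density lipoprotein, stimulated-cell particles will give a clear rise in IL-1β, while resting-cell particles give little or none. With it, IL-1β will fall to near the resting-particle baseline.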